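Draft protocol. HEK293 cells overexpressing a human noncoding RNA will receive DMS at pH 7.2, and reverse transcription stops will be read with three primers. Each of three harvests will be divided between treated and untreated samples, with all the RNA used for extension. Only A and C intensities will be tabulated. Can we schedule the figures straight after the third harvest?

Comments. This schedule assumes that every residue is what the sequence says. Cells modify some residues, which can change their reactivity and put meaningful signals among those you ignore. Here, reproducible U stops may mark pseudouridines, and you would omit them with no RNA left to investigate. Laboratories disagree about this association, so allow time to check it.

1. Reserve about 30 micrograms of DMS-free RNA per CMCT reaction, and as much for its control.
2. Report U and G stops that repeatedly exceed background, excluding them only from folding restraints.
3. Treat the reserved RNA with CMCT, then allow four hours at pH 10.4 and 37 °C to strip adducts from ordinary G and U.
4. Map surviving stops against the control lacking CMCT before giving any U band a structural label.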